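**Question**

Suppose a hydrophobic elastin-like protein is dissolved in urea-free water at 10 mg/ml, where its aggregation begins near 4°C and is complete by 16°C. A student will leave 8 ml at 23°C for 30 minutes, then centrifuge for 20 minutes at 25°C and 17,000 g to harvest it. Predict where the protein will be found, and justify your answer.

**Model answer**

Lengthy centrifugation of a temperature-sensitive solute can split it between fractions if it is only partly aggregated, probably because small clusters settle gradually. In a cold spin, this protein could lose a growing minority to the discarded pellet, making a shorter run the first remedy, ahead of urea.

That difficulty requires a sample near the start of its transition and a wanted supernatant. Here both incubation and spin are well above the end of the transition, and sedimentation is the aim. Most of the protein will be in the pellet. The student should spin for the full 20 minutes, remove the liquid, and redissolve the pellet in cold water.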